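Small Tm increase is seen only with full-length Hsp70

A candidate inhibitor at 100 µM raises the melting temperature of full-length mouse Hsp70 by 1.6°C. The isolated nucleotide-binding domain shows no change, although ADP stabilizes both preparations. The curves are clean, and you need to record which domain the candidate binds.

Most users would assign the site to the missing substrate-binding domain. However, its hydrophobic surface can let a detergent produce the same small, domain-dependent shift. Rerun both constructs with 100 µM CHAPS, matching buffer and DMSO, and compare shifts from vehicle. Matching patterns leave the site unproven. This behavior is not consistent across laboratories, and detergents may raise or lower Tm, so verify direction and magnitude under your conditions. Record a domain only when surface plasmon resonance or calorimetry shows saturable binding with plausible stoichiometry and the constructs agree.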